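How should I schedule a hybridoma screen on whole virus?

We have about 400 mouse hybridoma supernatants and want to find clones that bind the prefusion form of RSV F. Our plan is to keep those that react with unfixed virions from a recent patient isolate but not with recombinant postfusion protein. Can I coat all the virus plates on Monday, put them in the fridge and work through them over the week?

Coating a batch and refrigerating it is standard practice, but here it could make you discard the very clones you want. Many RSV patient isolates keep worse at 4 °C than at 20 °C. In a sensitive one, a day in the fridge removes much of the prefusion signal. Total F stays the same, so an ordinary anti-F control still passes.

Make each day's plates fresh. Start with one to two hours in PBS at a controlled 20 °C, then block and screen immediately. Don't stockpile plates on the bench either, because prefusion F declines there too.

The conformational evidence is thin and concerns virus in suspension, so test these starting conditions on your plates. Compare both temperatures at baseline, 12 hours, 24 hours and your intended duration. Probe triplicates with AM22 for prefusion signal P and matching triplicates with palivizumab for total signal T. Subtract background, calculate P/(P + T) and divide by the baseline value. Refrigerate only if that result stays near 1 for the whole storage period, and put both antibodies on every screening plate.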